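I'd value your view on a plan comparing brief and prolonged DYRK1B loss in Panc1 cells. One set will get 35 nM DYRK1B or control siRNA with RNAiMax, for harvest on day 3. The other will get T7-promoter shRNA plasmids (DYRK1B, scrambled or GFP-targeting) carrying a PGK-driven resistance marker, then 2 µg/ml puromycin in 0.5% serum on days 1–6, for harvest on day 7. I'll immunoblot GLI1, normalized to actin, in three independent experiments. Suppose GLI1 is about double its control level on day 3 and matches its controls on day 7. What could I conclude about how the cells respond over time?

My first thought is that GLI1 rises and then the cells adapt, but that requires DYRK1B to be depleted in both arms. I could worry that siRNA and shRNA differ in potency and off-target effects. Both feed the same silencing machinery, though, so with comparable knockdown and matched controls, that alone would be a modest concern.

What does the hairpin plasmid need in order to work? A T7 promoter relies on bacteriophage T7 RNA polymerase, which is supplied in an in vitro transcription reaction or by engineered host cells. Ordinary Panc1 cells lack it, and their own polymerases will not drive useful hairpin expression from that promoter. The synthetic siRNA needs no transcription, so it is unaffected. PGK does work in human cells, so I would expect puromycin-resistant survivors that look successfully transfected but retain their DYRK1B. The scrambled and GFP controls would not reveal this.

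I also notice that only the long arm spends days in 0.5% serum, which can raise DYRK1B and alter Hedgehog signaling. That could change the size of a real response, but it is secondary to having no knockdown.

So I would conclude nothing about the time course. The day 3 result suggests that acute DYRK1B depletion raises GLI1, while the day 7 match most likely reflects no depletion. I would check the vector map, move the hairpin to a U6 or H1 promoter or repeat the siRNA dosing, and blot DYRK1B alongside GLI1 on both days, using one method and matched serum.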